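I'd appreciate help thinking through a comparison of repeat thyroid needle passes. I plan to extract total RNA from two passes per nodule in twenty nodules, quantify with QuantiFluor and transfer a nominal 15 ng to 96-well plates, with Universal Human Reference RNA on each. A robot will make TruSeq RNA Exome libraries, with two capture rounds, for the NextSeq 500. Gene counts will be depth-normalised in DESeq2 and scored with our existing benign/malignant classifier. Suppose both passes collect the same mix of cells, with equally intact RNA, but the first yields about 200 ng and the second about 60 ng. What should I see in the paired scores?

Both passes contribute a nominal 15 ng, so the question is what still differs once you have taken that aliquot. Assuming elution in roughly 14 µL, your extracts will be about 14 and 4 ng/µL, requiring about 1 and 3.5 µL. Both concentrations are comfortably measurable with QuantiFluor.

Input errors need not cancel within a pair, because a blank error matters more for the dilute extract and a pipetting offset matters more for the concentrated one. A 0.2 µL error, for example, changes the first input by roughly 20% and the second by 6%. However, that scales all transcripts together, and depth normalisation removes the scaling. It cannot restore lost library complexity, but 12 or 18 ng still represents roughly a thousand cells' worth of RNA. You would probably need a severalfold shortfall before dropout moved a multigene score appreciably.

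The second pass also brings about three times as much eluate, and hence more of any residual salt or ethanol. The clean reference RNA would not reveal that difference. Still, a few microlitres of properly washed eluate is a normal input for this preparation, so inhibition is unlikely. With cell mix and integrity matched, there is little else to separate the libraries.

You should see closely agreeing scores, scattered around the identity line at about the level of technical replicates, with a mean paired difference near zero and no systematic shift in the 60 ng passes. Calls should match, except occasionally for a nodule lying within technical noise of the cutoff. Keep each pair on the same plate and proceed as planned.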